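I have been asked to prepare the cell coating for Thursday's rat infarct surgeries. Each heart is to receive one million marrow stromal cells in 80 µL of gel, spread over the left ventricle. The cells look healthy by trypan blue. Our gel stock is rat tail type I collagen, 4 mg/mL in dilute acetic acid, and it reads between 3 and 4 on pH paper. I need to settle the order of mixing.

My instinct is to neutralize and then add cells. Is there any reason not to? That order backfires with the self-assembling peptide PuraMatrix, where NaOH produces compact clumps and more cells die. Sonicating those clumps rescues survival but leaves a material that will not stay on a beating heart.

This bottle holds collagen, though. Cold collagen stays liquid for a while after neutralization and forms its fibrils as it warms, so it can still set on the tissue. The standard order is right.

For 200 µL at 2 mg/mL, I will put 100 µL of stock on ice and add 16 µL of 10× PBS. I will bring it to pH 7.2–7.4 with small additions of dilute NaOH, then make it up to 160 µL with cold sterile water. Last, I will fold in 2.5 million cells in 40 µL of medium. The tube stays on ice until the surgeon takes 80 µL, and a spare drop goes to 37 °C so I can confirm that it sets.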